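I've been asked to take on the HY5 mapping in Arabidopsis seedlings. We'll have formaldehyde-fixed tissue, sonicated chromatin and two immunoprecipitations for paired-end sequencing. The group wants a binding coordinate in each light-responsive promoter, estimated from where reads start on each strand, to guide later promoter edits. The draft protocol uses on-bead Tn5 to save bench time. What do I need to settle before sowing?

The adapter step matters most, because my coordinates depend on forward 5′ ends lying left of HY5 and reverse ends lying right. For Ume6 in sonicated yeast chromatin, and apparently Abf1 and Reb1, tagmentation sends many ends to the opposite side. I can't assume plants do the same, but I should check before trusting it here.

Ligation makes no new cuts, so that is my default. I'll shear to 100–500 bp, immunoprecipitate and ligate, then inspect both strands at strong, isolated motifs over 200 bp and 2 kb. Moving each strand inward by half the peak separation will give me summits. If the edits demand near-base positions, I'll need ChIP-exo 5.0.

I can also tagment half of each ChIP, with equal depth and size selection, and compare wrong-side fractions after subtracting background. A consistently higher fraction with Tn5 rules it out for this job. Two similarly low values would let me use it for positions, while two high values would send me to background, clustered sites and read handling. For now, I'm ordering ligation reagents.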